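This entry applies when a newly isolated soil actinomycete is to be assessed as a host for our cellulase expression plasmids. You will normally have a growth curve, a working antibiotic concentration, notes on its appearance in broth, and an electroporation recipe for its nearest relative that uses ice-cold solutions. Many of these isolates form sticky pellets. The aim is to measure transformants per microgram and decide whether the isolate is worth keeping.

1. Wash half an unchilled culture at room temperature and half cold, because a relative's cold recipe may clump your isolate and make a usable host look hopeless.
2. Inspect both microscopically, since aggregates probably hinder DNA access.
3. Match densities, ice both finished suspensions equally, and pulse identically, so that only wash temperature differs.
4. Compare colonies / (µg DNA × fraction plated) across independent cultures, because evidence for warmer washes is slim.
5. Adopt room-temperature washing if dispersion and yield improve. Retain cold washing where cells remain separate and transform well.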